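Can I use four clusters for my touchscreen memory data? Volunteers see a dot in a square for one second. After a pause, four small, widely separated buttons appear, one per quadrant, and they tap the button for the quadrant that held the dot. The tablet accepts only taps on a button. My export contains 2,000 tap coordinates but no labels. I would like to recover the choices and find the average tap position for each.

The standard approach is to fit four centers, and its weakness is that it fixes the number in advance. That matters when people can put a remembered dot anywhere and you want to discover how many regions attract it. The fit can then merge or miss regions, and you would need to pass responses from person to person and estimate the resulting density.

Your tablet, however, accepts taps on just four separate buttons. The apparatus sets the number of groups, so four is correct.

Run k-means with k = 4, initialized at the button centers, or simply assign each tap to its nearest button. Average the x and y coordinates within each group. Plot the labeled taps over the button layout to catch any flipped axis or scaling error in the export. For uncertainty on the means, resample whole participants, since one person's taps are related.

Report the labels as quadrant choices and the means as where fingers land on the buttons. You need no further data collection for either.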